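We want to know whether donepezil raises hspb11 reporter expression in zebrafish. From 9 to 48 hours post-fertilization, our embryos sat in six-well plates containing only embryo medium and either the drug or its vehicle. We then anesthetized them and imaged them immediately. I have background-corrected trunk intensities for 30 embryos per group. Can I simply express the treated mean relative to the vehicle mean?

Yes, you can. That comparison misleads when tricaine is present during exposure, because the reporter appears to depend on muscle hyperactivity, which the anesthetic suppresses. Your wells held only medium and drug or vehicle, so the embryos could move throughout induction. Anesthesia just before imaging does not remove the fluorescent protein they had already made.

Divide mean trunk intensity with donepezil by mean trunk intensity with vehicle, and give a confidence interval. A ratio clearly above one, allowing for control variability, shows induction at that concentration.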